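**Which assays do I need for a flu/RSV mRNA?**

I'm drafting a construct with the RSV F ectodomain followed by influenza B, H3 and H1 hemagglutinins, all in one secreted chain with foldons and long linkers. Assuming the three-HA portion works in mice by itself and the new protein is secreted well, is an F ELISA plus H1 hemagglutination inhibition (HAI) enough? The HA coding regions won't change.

No, and I would change the construct too. Unchanged HAs can give different titers once something is fused ahead of them. With a SARS-CoV-2 receptor-binding domain in front of B–H3–H1, mouse HAI falls against B and H3 while H1 holds up, foldons and long linkers notwithstanding. Your H1 spot check would miss exactly that pattern.

The effect is known with one Victoria B strain, and the reason for it is still open. F is a different partner, so regard it as a risk to test.

My default would be signal peptide, B, H3, H1 and then the newcomer. However, F may also need its own N-terminus free, so either try both orders or put F on a second mRNA.

If you try both, compare secretion, assembly and conformation-sensitive antibody binding. Should those match, go on to mice anyway, because good behavior in cells may not predict titers. Immunize on days 0 and 21, then measure day 35 HAI for all three strains, plus the F response. Keep F in front only if you can rule out a meaningful drop relative to the B-first version.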